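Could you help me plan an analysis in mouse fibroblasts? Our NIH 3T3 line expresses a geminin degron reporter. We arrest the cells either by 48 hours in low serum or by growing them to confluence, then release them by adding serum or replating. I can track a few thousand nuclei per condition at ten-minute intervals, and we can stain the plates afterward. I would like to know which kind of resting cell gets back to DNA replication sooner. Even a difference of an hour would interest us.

The reporter's rise marks APC/C-Cdh1 inactivation, and the interval from there to detectable replication can depend on a cell's history. It is near zero in cycling MCF10A cells but about an hour in their first cycle after starvation. If your two arrests produce different intervals, raw onsets could create or conceal the whole effect you care about. That hour is thinly supported and comes from a human epithelial line, so measure a separate delay for each of your conditions.

1. Film serum-restored, replated and continuously cycling wells side by side, recording the release times.

2. Around the start of each sustained rise, fit F(t) = a + b·t + c·max(0, t − t0) to obtain the onset, t0. Keep this detector for all experiments, because changing it changes the delay.

3. When many cells in a condition are entering S phase, add EdU for 10–15 minutes. Fix immediately, stain, and link each nucleus to its movie.

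4. Bin cells by fixation time minus t0. Start with 20–30 minute bins and aim for more than 50 cells in each.

5. Plot median EdU against time since onset for each condition. Its delay, d, is where the median goes above that of reporter-low G1 cells and stays there.

6. Verify that cycling cells give a d near zero and that independent repeats agree. Look at individual EdU values on a log axis too, because a median can conceal cells that start early.

7. For each cell's first cycle after release, calculate entry as t0 + d − release time, using its own condition's d. Compare the two arrests on these values.

The result estimates when synthesis becomes detectable in each population. Single cells will vary, and very slow synthesis may be missed. Until both delays are measured, describe any difference as one in the timing of APC/C-Cdh1 inactivation.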